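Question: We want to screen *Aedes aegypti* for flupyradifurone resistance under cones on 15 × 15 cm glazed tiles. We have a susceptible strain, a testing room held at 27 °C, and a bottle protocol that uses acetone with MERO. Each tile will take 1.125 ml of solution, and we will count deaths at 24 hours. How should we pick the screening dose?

Best answer: Temperature swings are the familiar source of misleading mortality, but your room takes care of those. Look instead at the fact that you are changing the test surface for a compound that needs an adjuvant. The potency of such a mixture belongs partly to the format in which it was measured, so arithmetic alone may not carry it across.

In *Anopheles stephensi*, scaling by area works reasonably for insecticides in acetone alone, but MERO-dependent ones can be some 10 to 200 times weaker on tiles, with flupyradifurone near the top of that range. The cause is unresolved and the evidence narrow. For *Aedes*, I would suspect that a converted bottle dose will make susceptible populations look resistant.

Your susceptible strain can settle that. Choose the MERO concentration before anything else, trying 2000 ppm and confirming that it is tolerated alone. Make eight fivefold dilution levels starting at 10 mg/ml, which covers 500 to about 0.006 mg/m², and run a bottle curve for comparison. Extend the series upward if the top dose leaves survivors, as it well may with this compound, then fill in the transition and check that independently coated batches plateau near complete kill. Use twice the tile LC99.9 provisionally, dividing by 50 to get your coating concentration in mg/ml.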